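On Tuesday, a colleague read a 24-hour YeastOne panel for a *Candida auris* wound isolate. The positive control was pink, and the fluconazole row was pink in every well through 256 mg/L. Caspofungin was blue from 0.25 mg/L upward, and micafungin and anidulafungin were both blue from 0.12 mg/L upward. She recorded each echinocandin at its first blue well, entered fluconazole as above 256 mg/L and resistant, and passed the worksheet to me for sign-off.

Her readings stand. An unbroken pink row from this organism deserves a second look when the drug is caspofungin, because wild-type cells can keep converting the dye while their growth is suppressed. In that circumstance, we set color aside and look for the first well with roughly half the growth of the control.

On this panel, the unbroken row belongs to fluconazole, for which color remains the appropriate endpoint. Searching those wells for smaller cell buttons could produce a low MIC for a resistant isolate. Fluconazole resistance is also very common in *C. auris*, so her off-scale result is unsurprising.

The caspofungin row has a definite transition, and she correctly took 0.25 mg/L from it. She was also right to use color for micafungin and anidulafungin. At 0.12 mg/L, both are below the level of more than 0.25 mg/L at which we would screen for an *FKS1* mutation.

I signed off the worksheet as written, with no rereading or additional tests.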